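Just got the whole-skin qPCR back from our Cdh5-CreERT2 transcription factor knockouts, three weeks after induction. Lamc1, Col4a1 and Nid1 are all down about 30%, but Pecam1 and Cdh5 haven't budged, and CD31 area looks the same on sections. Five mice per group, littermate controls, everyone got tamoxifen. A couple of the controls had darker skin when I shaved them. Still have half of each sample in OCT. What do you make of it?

I'd suspect hair cycle mismatch first. Darker skin in pigmented mice usually means anagen, when growing follicles make basement membrane, so those two controls could be raising your control mean. All three genes are also expressed outside vessels.

1. Replot by mouse, marking the dark controls. If they are highest and the pink controls overlap the knockouts, hair cycle is the likely explanation. Check raw reference gene Cts too, since anagen can shift your normalization.

2. Cut H&E sections from all ten OCT blocks and stage the follicles blind. Compare within stage rather than simply dropping the two mice.

3. Test for a real endothelial effect with RNAscope for Col4a1 or Lamc1 alongside Pecam1, scoring vessels away from follicles. Lower signal per endothelial cell in stage-matched knockouts would support regulation by your factor. Collagen IV staining is easier, but the protein turns over slowly and could look normal at three weeks.

4. On those sections, add neurofilament and score the perineurium, the Pecam1-negative sheath around thick nerve bundles. It makes basement membrane and is also recombined by Cdh5-CreERT2, so it could contribute if it expresses your factor. A CD31 sort would miss it.

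Vessel loss is unlikely given the stable Pecam1, Cdh5 and CD31 area. If the sections are inconclusive, repeat the qPCR on sorted CD31-positive, CD45-negative cells from telogen skin, usually at seven to nine weeks, and include the floxed exon to confirm deletion. Record skin color in that cohort too, because if only controls keep entering anagen, delayed hair cycling could itself be your phenotype.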